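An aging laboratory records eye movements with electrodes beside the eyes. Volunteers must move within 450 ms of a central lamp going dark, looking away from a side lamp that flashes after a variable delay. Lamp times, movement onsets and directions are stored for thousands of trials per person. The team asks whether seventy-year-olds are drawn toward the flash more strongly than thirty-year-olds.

Accuracy depends on the time between flash and saccade, whatever instrument records it. An average weights that curve by each person's timing, thereby entangling speed, capture and lapses.

Therefore, compare accuracy at matched flash-to-saccade times. Keep central lamp offset as permission to move before the flash, retain early responses, and use 20–40 ms bins. Compare dips and 75% recovery times, taking lapses solely from each age's plateau.

Urgency should put capture near 100 ms, whereas relaxed tasks often produce errors at 160–250 ms. Reports conflict, so locate the dip in your own recordings.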